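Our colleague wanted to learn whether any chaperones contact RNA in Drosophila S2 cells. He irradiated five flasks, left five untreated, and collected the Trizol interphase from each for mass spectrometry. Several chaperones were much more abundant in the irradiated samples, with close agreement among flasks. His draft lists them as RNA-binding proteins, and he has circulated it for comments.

Comparing separately extracted flasks is customary, but it undercounts background, because irradiation also increases the free protein recovered at the interphase. All five replicates share that bias, so the draft should say "UV-enriched candidates."

He should label cells by SILAC, irradiate one population, and mix it equally with the other before adding Trizol, which equalizes carryover. He should then blot matched portions of purified material with and without RNase. A chaperone earns the name "binder" when digestion intensifies its normal-sized band. Otherwise, the question stays open. A known fly binder will check that this largely human-cell procedure transfers.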